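To find antibodies aimed at a gap in the sugar coat of an HIV envelope protein, immunologists fill the gap by mutation and see which antibodies stop working. One commonly used mutation also blocks antibodies against an adjacent site, so the gap is credited with responses that belong to its neighbour.

Biochemists meet something similar when they trim the last residue from a tail that binds 14-3-3 proteins. Binding seems to vanish in cells, yet the synthetic phosphorylated tail binds only moderately more weakly. Trimming also hinders the phosphorylation that binding requires. In both cases, one alteration inflicts two losses that are read as one.

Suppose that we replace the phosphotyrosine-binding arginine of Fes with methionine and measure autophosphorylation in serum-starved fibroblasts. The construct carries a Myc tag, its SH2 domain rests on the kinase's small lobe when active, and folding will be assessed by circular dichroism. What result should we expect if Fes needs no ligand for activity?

The pocket corresponds to the gap, or to the tail's affinity: it is the intended target. The activating contact corresponds to the adjacent site, or to phosphorylation. Activity might therefore fall even if ligand is dispensable, and we would infer a requirement that does not exist. The second loss is less certain here than in those cases. This substitution alters the NMR signals of interface residues, but how much activity that costs is unknown.

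A pocket mutant can thus remain folded while its activating surface is perturbed, and circular dichroism cannot exclude this. Prepare ¹⁵N-labelled wild-type and mutant SH2 domains, and record ¹H-¹⁵N HSQC spectra without ligand under identical conditions. For each residue, calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Mark missing peaks, and shifts about two standard deviations above background, on the active structure. If the marks extend to the interface, screen other substitutions for one whose changes stay within the pocket.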